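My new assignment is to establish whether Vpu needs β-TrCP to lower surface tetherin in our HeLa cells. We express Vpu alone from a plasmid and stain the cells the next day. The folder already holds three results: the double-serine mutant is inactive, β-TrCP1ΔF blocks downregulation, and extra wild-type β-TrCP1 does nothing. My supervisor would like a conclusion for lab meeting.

I should knock out both β-TrCP paralogs, restore one, and compare Vpu with its serine mutant in each background, dividing by matched empty-vector staining. Dependence means that knockout erases wild type's advantage and add-back returns it. Our existing results show only a motif requirement, even with the inert control, because mutation and ΔF obstruct the same site. Knockdown cannot prove independence either, since Vpu's activity can outlast siRNA although knockout can eliminate almost everything the motif contributes. Findings vary between labs, so I must test our HeLa stock directly.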